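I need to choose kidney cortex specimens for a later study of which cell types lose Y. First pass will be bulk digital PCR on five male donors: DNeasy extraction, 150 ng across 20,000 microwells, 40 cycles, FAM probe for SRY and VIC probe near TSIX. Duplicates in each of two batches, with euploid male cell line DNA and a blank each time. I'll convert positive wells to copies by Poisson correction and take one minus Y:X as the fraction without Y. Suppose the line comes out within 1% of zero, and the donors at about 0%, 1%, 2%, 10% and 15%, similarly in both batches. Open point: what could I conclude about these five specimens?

Y loss here is a small difference between two large counts, so the precision of the ratio matters. At about 6.6 pg per cell, 150 ng supplies roughly 23,000 copies of each target, or 1.1 per well, a good loading for Poisson correction. Counting error on Y:X is then roughly 1.3% per reaction, giving a 95% interval of about ±1.3 percentage points over four reactions. Unequal probe efficiency matters little in an endpoint count, and the euploid line reading within 1% of zero shows that any bias is small. Neither effect could create or hide a 10% deficit, and the batches agree.

I could conclude that two specimens have substantial mosaic Y loss, in about 10% and 15% of their cells. The other three have little or none. Their values of 0%, 1% and 2% are too close to each other and to the control to rank confidently.

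I'll take the 10% and 15% specimens forward to find which cell types carry the loss, with the others as low-loss comparators.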